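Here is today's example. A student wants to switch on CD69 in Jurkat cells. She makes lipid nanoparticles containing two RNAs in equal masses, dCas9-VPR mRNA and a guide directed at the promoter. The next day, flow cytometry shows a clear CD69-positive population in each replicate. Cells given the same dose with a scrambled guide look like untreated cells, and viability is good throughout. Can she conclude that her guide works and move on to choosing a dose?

Yes, she can. Let us think about when an equal-mass mixture would deserve suspicion. In the SAM system, there is a third RNA, encoding a separate activator called MS2-p65-HSF1, or MPH. In excess, that protein can turn on a promoter without any targeting guide. Anyone delivering SAM as RNA therefore has to titrate MPH separately against a scrambled guide, starting at well under one percent of the RNA mass.

Now look at what went into her particles. She used dCas9-VPR, whose activation domains are fused to dCas9 itself. There is no separate MPH to be in surplus, and the mass ratio used for SAM has no bearing on her experiment.

So we read the result in the ordinary way. The targeting guide raises CD69, the matched scrambled guide does not, and the difference repeats. That is good evidence of guide-dependent activation. She should keep her mixture, run a dilution series of the whole preparation with the scrambled control alongside, and take the lowest dose that gives the expression she needs.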